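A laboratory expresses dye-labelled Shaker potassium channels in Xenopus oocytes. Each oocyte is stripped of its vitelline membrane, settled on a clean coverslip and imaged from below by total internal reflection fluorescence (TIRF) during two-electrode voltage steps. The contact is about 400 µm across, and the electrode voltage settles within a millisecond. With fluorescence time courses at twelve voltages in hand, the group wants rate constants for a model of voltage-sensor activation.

Record again with the membrane held off the glass by a hydrated cushion of high-molecular-weight polyethylenimine (PEI), and fit those traces instead.

The reason follows from how the underside charges. Current must travel through the saline between membrane and glass. For resistivity ρ and gap height h, that film has sheet resistance ρ/h. With membrane capacitance C per area, conservation of charge gives ∂V/∂t = (h/(ρC))∇²V. Voltage therefore diffuses inward from the rim, and a contact of radius a settles with τ ≈ ρCa²/(6h).

Taking 0.8 Ω·m, 0.01 F/m² and 200 µm gives roughly 10 ms for a 5 nm gap and 1 ms for 50 nm, or longer with membrane folding. The electrodes miss this delay, so your model would attribute it to gating. You need a larger h within the roughly 100 nm evanescent field. Albumin reduces sticking but adds only a few nanometres. PEI supplies a cushion despite its positive charge.

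1. Clean coverslips in piranha, slowly adding three parts 30% hydrogen peroxide to seven parts concentrated sulfuric acid. This requires training, a fume hood and protective equipment. Exclude organics and never seal it.
2. Rinse copiously and store underwater.
3. Just before use, dry one under nitrogen and attach a cured silicone chamber.
4. Make saline with 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4.
5. Apply PEI (molecular weight about 750,000) in this saline for 30 minutes at 200 mM, interpreted as monomer units, or about 8.6 mg/mL.
6. Rinse extensively with saline and leave filled.
7. Shrink the oocyte hypertonically, peel it and lower it in.

Compare underside step responses on coated and bare glass using the voltage dye di-8-ANEPPS. Unless charging is several times faster than your fastest transition, adjust the coating or reduce the contact. Cushion thickness and submillisecond clamping are unestablished, so confirm fast rates by cut-open voltage-clamp fluorimetry.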